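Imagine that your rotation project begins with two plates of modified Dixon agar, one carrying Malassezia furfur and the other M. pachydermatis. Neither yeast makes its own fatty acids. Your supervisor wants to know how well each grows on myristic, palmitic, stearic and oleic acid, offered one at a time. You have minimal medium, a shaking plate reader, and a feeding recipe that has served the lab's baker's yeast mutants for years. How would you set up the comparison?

Your most consequential choice is the detergent that carries the fatty acid. Baker's yeast recipes commonly use Brij-58, and in that carrier starved cells of these species will not grow even on 1 mM oleic or palmitic acid. Using less does not help. We don't know whether it inhibits the cells or fails to deliver the lipid, and weak growth with older recipes may have come from carry-over. Use 1% Tergitol NP-40, taking care not to pick up Nonidet P-40. Tweens won't answer your question, because they supply mixed fatty acids themselves.

First, suspend colonies in plain water. Second, shake about 5 million cells per ml for three days at 33°C in minimal medium with no lipid or detergent. Expect roughly three quarters to survive. Don't do this to Saccharomyces synthase mutants, which can mostly die within hours.

Third, prepare 5–10 mM stocks of each acid in 10% Tergitol. Warm to dissolve, filter, and rewarm the saturated ones before pipetting. Fourth, combine 15 µl of stock, 15 µl of starved cells and 120 µl of minimal medium per well. Fifth, shake at 33°C and read OD600 hourly for 72 hours. Subtract a cell-free blank for every supplement, and look under the microscope, because saturated chains of 16 or more carbons can aggregate.

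Now check your controls. Cells given only Tergitol should not grow, palmitic and oleic acids should perform similarly, and 2 g/l ox bile with Tergitol should beat both. Starved cells returned to Dixon medium should recover in about a day. If they recover but palmitic acid fails, question the carrier.

Expect little growth on myristic acid, though that chain may be usable in other forms, and modest growth of M. pachydermatis on stearic acid. All this rests on one strain per species, so begin by trying yours in both carriers, with and without palmitic acid.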